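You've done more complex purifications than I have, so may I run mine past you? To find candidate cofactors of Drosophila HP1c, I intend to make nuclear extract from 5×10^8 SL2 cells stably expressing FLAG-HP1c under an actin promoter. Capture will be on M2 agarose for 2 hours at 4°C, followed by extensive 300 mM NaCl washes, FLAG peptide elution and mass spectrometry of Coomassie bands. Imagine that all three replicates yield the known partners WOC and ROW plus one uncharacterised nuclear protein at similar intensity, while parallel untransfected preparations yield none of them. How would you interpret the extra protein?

Its absence from untransfected preparations argues against binding to the M2 resin, and it survives 300 mM salt and appears in all three peptide eluates. Could actin-driven expression in cultured cells have forced an unnatural partnership? Excess bait mostly gives free bait, chaperones or faint extra bands. You recover WOC and ROW, so the tagged protein assembles with its proper partners, and the newcomer is roughly as abundant as they are by staining. That makes an expression artefact too unlikely to disqualify it from a search for candidates.

I'd treat it as a strong candidate HP1c cofactor, possibly another subunit of the WOC–ROW complex, and move on to reciprocal immunoprecipitation of the endogenous proteins.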